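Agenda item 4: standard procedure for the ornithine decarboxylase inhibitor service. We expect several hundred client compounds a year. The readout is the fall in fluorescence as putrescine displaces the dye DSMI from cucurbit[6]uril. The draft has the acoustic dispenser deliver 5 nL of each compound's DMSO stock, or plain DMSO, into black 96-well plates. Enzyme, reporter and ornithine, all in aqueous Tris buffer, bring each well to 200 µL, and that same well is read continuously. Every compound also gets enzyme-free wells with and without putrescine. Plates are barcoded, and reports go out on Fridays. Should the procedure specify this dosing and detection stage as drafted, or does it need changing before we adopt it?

An inhibitor will appear as a slower fall in fluorescence, so I want to know what else could hold that signal up. My first thought is the solvent, because organic cosolvents can alter both host-guest binding and enzyme activity. But 5 nL in 200 µL is a 40,000-fold dilution, leaving 0.0025% DMSO, or about 0.35 mM. That is very little for a weakly interacting neutral solvent, and the plain DMSO wells carry the same amount, so I can't see it creating a hit.

The compounds themselves are a stronger candidate. Ornithine decarboxylase inhibitors are often amines, which could occupy cucurbit[6]uril, displace the dye and shrink the response to product. Other compounds might fluoresce or quench. The enzyme-free well without putrescine exposes those effects on the starting signal, while the one with putrescine shows whether the reporter still responds. Because every compound gets both, reporter interference should be distinguishable from inhibition.

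Could the buffer or substrate blunt the response instead? Tris and ornithine can compete somewhat for the host, but putrescine binds far more tightly, which is the basis of the assay. Their starting concentrations are also the same in test and vehicle wells. Reading continuously gives me a slope, so a constant optical offset won't pass for a change in rate.

That leaves a false negative from dosing. Five nanolitres is within the normal range of acoustic dispensing, and the drop goes straight into the well that is read, with no intermediate dilution in which to lose compound. A 10 mM stock would give 250 nM, so a negative speaks only to the dose tested, as in any screen. That is no fault in the delivery or readout.

I would adopt the dosing and detection stage as drafted. I'm confident that the solvent level is negligible and that the existing controls cover the realistic ways a compound could mislead this reporter.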